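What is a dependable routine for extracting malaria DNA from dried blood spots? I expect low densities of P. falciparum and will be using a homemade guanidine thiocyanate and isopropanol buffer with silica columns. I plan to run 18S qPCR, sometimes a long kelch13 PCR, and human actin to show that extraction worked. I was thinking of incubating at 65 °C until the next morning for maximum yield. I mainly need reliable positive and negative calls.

Keep the incubation to one or two hours. At about 2,000 parasites/mL, a night at 65 °C in that buffer leaves parasite 18S undetectable, although an hour gives a clear signal. Actin actually improves overnight, so your control would reassure you about the very samples you had missed.

Here is the routine.

1. Make the buffer with 3 M guanidine thiocyanate and 16.7% isopropanol by volume. Be accurate, because falling to 10% alcohol cuts the parasite signal sharply and barely touches actin.
2. Add a low-density parasite-positive spot and a blank to each batch, and take them through the whole procedure.
3. Lyse at 65 °C for one hour for 18S. Allow two hours for the roughly 2 kb kelch13 fragment, which amplifies better that way.
4. Go directly to the columns. If there will not be time, keep the spots dry for another day.
5. Accept a negative only if its actin and the batch positive both amplify and the blank is clean.

The evidence comes from one cultured strain in laboratory-made spots. It does not settle what happens with field samples, heavy infections, cooler incubations or proteinase K, or exactly when the loss starts. The cause is also unresolved, though short lysis works regardless.

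If you really need the overnight schedule, lyse three matched low-density spots overnight and three for an hour, with a blank, using your normal tubes and seals. Finish them together, purify, and run parasite qPCR. A missing overnight signal, or a Ct rise beyond replicate scatter, means you should stay with short lysis. If overnight is no worse and the blank is negative, confirm it in your final assay. If both fail, inspect the alcohol, buffer and PCR.

Should you inherit results from overnight extractions, keep clear positives with clean blanks as evidence of presence, and redo the negatives from spare spots with short lysis.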